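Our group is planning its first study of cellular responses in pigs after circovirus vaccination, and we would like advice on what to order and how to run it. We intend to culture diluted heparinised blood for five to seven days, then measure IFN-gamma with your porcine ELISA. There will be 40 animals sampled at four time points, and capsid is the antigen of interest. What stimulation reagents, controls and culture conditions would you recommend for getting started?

Assuming this is PCV2, I would order low-endotoxin recombinant capsid (ORF2) or virus-like particles matched to your vaccine genotype. In human blood, peptides can give little IFN-gamma over a week, probably because they degrade. This may not hold in every lab or in pigs, so compare a small amount of overlapping capsid peptide pool in your pilot. Peptides suit short assays and avoid responses to expression system contaminants. You will also need PHA or ConA, heparin tubes, round-bottom 96-well plates, and RPMI with glutamine and antibiotics.

Keep blood at room temperature and plate within about six hours, at a final dilution of 1:5 in 200 to 250 µL, in triplicate. Start with protein at 2 to 5 µg/mL (ideally below 0.1 EU/mL endotoxin in the well), peptides at 1 µg/mL each and mitogen at 5 µg/mL. Include medium and matched DMSO controls, plus a mock preparation for the protein, especially if it and the vaccine are both baculovirus-derived. Incubate at 37°C in humidified 5% CO2, filling the outer wells with PBS.

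Pilot this on four to six pigs about three to four weeks after vaccination, comparing both antigen formats, doses and harvests on days 1, 3, 5 and 7. If signals are weak, try peptides overnight in undiluted blood, or PBMC ELISpot.

Include prevaccination samples and unvaccinated controls, and monitor PCV2 by qPCR, because natural exposure is common. Freeze supernatants and assay each pig's time points together. With pooled triplicates, four conditions and duplicate ELISA wells, budget for about 16 plates plus the pilot and repeats, all from one lot.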